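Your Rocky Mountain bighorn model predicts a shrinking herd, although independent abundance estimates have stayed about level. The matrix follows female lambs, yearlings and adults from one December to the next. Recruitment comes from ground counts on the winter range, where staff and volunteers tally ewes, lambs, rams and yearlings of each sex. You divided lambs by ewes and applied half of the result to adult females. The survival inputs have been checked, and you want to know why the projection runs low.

A likely cause is that the ewe tally contains yearlings. Observers can mistake both young rams and young females for adult ewes, to a different extent on every count, even while recording other yearlings correctly. Applying the resulting ratio only to adults loses lambs and can reduce annual growth by a few percentage points.

To investigate, multiply half of each December's lambs by their survival over the following year. Compare that with the next count of yearling females, provided coverage was similar. Frequent zeros or low counts support the diagnosis, though only indirectly. Matching male and female totals do not rule it out.

To fix it, change the ratio and the matrix together. Pooling alone would push the projection lower still.

1. Recompute every year as R = lambs / (ewes + yearling females + yearling males + yearlings of unknown sex). Confusion among these classes now has no effect.

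2. Predict female lambs with 0.5 × R × (A + 2Y). Here A and Y are the model's adult and yearling females in the December when those lambs are counted. Using Y twice accounts for the young rams in the denominator and says nothing about yearling fertility.

3. Replace the top row with [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], taking R from the coming December and using the annual survivals of lambs (SL), yearlings (SY) and adults (SA). Take care to double the lamb column, whose members will be yearlings at that count.

4. Try a test herd of 140 ewes, 15 yearlings of each sex and 34 lambs. R is 0.20, so the formula should give 0.5 × 0.20 × 170 = 17 female lambs. Adults alone would yield 14.

If the mismatch persists, consider missed lambs, which this repair does not address. Also check for independent evidence that counts encounter unequal numbers of the two yearling sexes. In that case, change the 2 to one plus the number of yearling males per yearling female.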